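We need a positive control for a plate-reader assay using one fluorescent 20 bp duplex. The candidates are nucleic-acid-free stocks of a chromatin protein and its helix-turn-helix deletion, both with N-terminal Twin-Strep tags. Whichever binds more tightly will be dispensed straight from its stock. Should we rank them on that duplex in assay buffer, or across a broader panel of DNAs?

Review: Contaminating DNA could skew the ranking, but your stocks are free of it. More interesting is the pairing of an added group with a deletion, since an addition can hinder contacts on which a shortened molecule depends. A common tag can thereby penalise just the truncation, and probe length can change the order too. That misleads anyone inferring what the native domain does.

You are making no such inference. These exact fusions and this duplex are the reagents you will use, so any interference belongs in the measurement.

Take the first option. Titrate both stocks against about 1 nM duplex in assay buffer, fit the dissociation constants, and use the protein with the lower one.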